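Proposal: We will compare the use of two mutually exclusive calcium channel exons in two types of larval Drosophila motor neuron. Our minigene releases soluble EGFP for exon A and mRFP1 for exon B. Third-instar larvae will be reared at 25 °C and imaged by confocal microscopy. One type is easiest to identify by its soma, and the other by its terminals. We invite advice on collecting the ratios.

Review: Convenience could lead you to sample each group at a different place in the cell. A readout with a single source needn't have the same composition everywhere, and if it doesn't, a difference between places passes for a difference between groups.

Here the source is nuclear splicing, and the places are somata and terminals. For unknown reasons, reporters of mutually exclusive exons favor the dominant exon more strongly in these neurons' terminals, although the evidence covers only one gene. The type imaged at its terminals would look more selective even if both spliced identically.

Free diffusion does not guarantee one ratio per neuron, so find a way to identify both types in the same compartment, and compare them there. Also build the reporter with its colors exchanged, and image both versions at fixed settings. If R1 is red/green with B red, and R2 is green/red with B green, the molar B:A reporter ratio is sqrt(R1 × R2). Calculate it separately for each compartment. Wherever you can image both ends of a neuron, check whether any shift keeps favoring the same exon after the swap, or stays with the same color.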